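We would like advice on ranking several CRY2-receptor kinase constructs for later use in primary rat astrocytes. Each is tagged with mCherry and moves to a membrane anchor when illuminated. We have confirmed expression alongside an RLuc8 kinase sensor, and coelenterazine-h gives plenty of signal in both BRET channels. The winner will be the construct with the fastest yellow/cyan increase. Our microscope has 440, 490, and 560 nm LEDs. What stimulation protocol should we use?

Most people would choose several seconds of the 440 nm LED, since CRY2 absorbs it well. Unfortunately, that exposure can also weaken RLuc8/coelenterazine-h luminescence, especially in the cyan channel. The ratio then climbs immediately and takes up to about two minutes to return, so even an inactive construct could look fast.

Use the 490 nm LED for a single 100 ms pulse, with a bandpass filter that removes its short-wavelength tail. Locate cells with the 560 nm LED to avoid triggering them early. Try about 55 µW/cm² first, then settle on the lowest dose that consistently drives mCherry to the membrane.

Before ranking anything, deliver that pulse to astrocytes that have the sensor and substrate but no CRY2. Their ratio should not move. Examine their cyan trace for a transient dip as well. In CRY2 cells such a dip is ambiguous, because increased energy transfer also produces one.

Experience with these settings is narrow and comes from HeLa cells, so let your recruitment and control checks decide whether they suit astrocytes.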